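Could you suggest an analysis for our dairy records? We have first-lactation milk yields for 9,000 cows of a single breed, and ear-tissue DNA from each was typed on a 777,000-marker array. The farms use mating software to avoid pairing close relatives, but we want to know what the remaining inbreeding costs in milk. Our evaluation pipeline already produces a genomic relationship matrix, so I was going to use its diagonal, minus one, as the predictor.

Build your predictor from long homozygous stretches instead. Both copies of such a stretch descend from one ancestor, exposing the rare recessives thought to cause most depression. A frequency-based score also counts chance matches at common SNPs. For the F_UNI version, expect to retain only about var(F_ROH)/var(F_UNI) of the slope, a fraction that falls as inbreeding becomes more uniform.

First, filter the original autosomal calls, excluding markers under 5% minor allele frequency and markers or cows missing over 3%. Skip imputation and pruning.

Next, find runs of homozygosity with PLINK's `--cow --homozyg --homozyg-snp 50 --homozyg-kb 1500`. Those cutoffs were validated in people, so confirm that they recover known segments in simulated cattle data.

Then calculate F_ROH as total run length over bovine autosomal length. Fit yield against it with calving age, herd-year-season, at least ten principal components and your usual animal effect.

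Finally, test the choice, because findings vary between groups. When F_UNI from `--ibc` is added, F_ROH should keep most of the effect. Otherwise, common variants may be important for yield.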